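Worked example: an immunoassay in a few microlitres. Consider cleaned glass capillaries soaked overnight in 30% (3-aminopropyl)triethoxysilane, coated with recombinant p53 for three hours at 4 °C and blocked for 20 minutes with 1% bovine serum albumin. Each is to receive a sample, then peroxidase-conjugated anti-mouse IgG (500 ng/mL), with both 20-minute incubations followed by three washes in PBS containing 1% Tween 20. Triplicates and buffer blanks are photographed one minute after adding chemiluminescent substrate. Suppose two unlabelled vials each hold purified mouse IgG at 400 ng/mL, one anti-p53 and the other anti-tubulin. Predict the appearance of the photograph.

Let's start at the wall, where we have p53 adsorbed to aminosilane and albumin covering the gaps. The secondary recognises either mouse antibody, so the light tells us how much mouse IgG survived washing. Anti-p53 has an antigen to hold on to, whereas anti-tubulin has none.

Could both stick directly to the glass? Such heavy silanisation can leave a thick, charged, protein-binding layer, so we should compare the competitors. Albumin arrives first at 10 mg/mL, 25,000 times the mass concentration of either antibody. We then wash three times after each incubation, with salt to weaken electrostatic attraction and plenty of Tween to remove loosely held protein. For the vials to look alike, nonspecific retention would have to rival high-affinity antigen binding despite all that. A faint background is much more plausible. Our blanks reveal sticking by the secondary, and anti-tubulin reveals any extra from mouse IgG.

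We might also wonder whether 1% Tween strips off the p53. It may remove some, but it is a mild, nonionic detergent, poor at breaking multiple electrostatic contacts or antibody binding. Brief washes are unlikely to cause the near-complete loss needed to extinguish an enzyme-amplified signal.

So we expect three clearly glowing capillaries from one vial, while the other vial's three are dark or very faint, close to the buffer blanks. The glowing set identifies the anti-p53.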